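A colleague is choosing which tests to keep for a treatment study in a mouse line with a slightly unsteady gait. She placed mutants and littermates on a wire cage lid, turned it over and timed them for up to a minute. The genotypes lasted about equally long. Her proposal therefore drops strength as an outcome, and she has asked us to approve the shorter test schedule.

Dropping strength is premature. Weak mice can last a minute on a lid by staying still, hooking their hind paws and wrapping their tails, so equal times can conceal a large, treatable deficit. She should film and score those behaviors, then give three 60-second trials on a 3 mm rod fixed between posts above padding. She should record falls, hind paw lifting and travel, counting arrival at a post as success. Healthy mice usually inch along, while impaired ones dangle. Evidence for this is limited, so she should confirm that practiced controls succeed before choosing her outcomes.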